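How much can I strip away before something stops working? I have been reading that a peptide displayed to T cells can lose potency when the stretch before its binding core is cut from four residues to two. The core is untouched, but the flank possibly steadies it on the presenting protein.

Similarly, purified trimers of the synaptic scaffold gephyrin form no stable complex with a shortened partner, collybistin, in plain buffer. Brain lipids restore assembly, probably by favouring a contact between gephyrins. In both cases, apparent packaging contributes to function.

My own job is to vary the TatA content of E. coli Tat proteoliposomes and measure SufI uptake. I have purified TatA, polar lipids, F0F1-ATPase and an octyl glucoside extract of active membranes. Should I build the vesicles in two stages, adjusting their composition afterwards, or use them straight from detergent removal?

TatABC is my binding core, and the membrane I am dissolving is its flank. If something there fails to follow, every sample will look dead, and I might blame the detergent.

The analogy cannot name the loss, but it is known to be the glycolipid MPIase. Octyl glucoside is compatible with transport, yet even active extracts deliver too little MPIase. So I will take two stages, fusing four parts proteoliposomes with one part liposomes containing 25% each of MPIase and diacylglycerol, to reach 5% of phospholipid. I will score protease-protected precursor, as the signal peptide may stay attached.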